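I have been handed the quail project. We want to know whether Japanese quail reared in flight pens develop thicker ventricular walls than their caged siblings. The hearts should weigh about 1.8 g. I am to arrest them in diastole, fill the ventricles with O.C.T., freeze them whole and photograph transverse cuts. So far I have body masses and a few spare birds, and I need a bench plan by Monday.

My first decision is how much to inject. Diastolic arrest suggests an end-diastolic volume, but these hearts must survive freezing. Even one stroke volume can split the right ventricle, probably because the watery medium expands as the thin wall stiffens. Looking sound after injection guarantees nothing.

I only need visible cavities, so each ventricle gets half a predicted stroke volume: 0.5 × 0.175 × M^1.05 mL, with heart mass M in grams. For 1.8 g, that is 0.16 mL. My first idea would have meant about triple that. I will draw back any excess.

The fraction rests on thin evidence, so I will freeze and cut the spares first. Splits or escaped medium mean using less, while collapsed cavities mean checking for leaks before adding more. Both rearing groups then get the same fraction.

I will align the long axes, cut in 500 micrometre steps, and average ten readings per free wall in each of the two most apical sections showing the right atrioventricular valve. Dividing by the section's equivalent diameter gives me a comparative index, though living walls may differ in thickness.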